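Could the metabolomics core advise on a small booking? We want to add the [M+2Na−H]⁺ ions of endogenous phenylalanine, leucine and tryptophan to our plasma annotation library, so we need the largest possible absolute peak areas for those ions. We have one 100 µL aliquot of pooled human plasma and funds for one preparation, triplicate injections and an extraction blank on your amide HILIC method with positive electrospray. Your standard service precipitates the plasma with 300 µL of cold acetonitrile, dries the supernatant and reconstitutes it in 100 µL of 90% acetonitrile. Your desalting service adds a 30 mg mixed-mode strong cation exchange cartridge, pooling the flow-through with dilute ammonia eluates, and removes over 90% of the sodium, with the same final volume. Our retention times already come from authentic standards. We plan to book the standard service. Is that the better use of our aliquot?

The ion you want carries two sodium atoms, so sodium is an ingredient of your signal. Desalting is attractive when the goal is the protonated molecule, because it reduces suppression and stops signal being spread across adducts. Here I would expect removing over 90% of the sodium to work against you, and probably to hurt a doubly sodiated ion more than a singly sodiated one.

I do need to ask how much of the plasma sodium actually gets as far as the spray. Your aliquot holds roughly 14 micromoles, but some will be lost with the protein pellet, and some of the dried salt may not redissolve in 90% acetonitrile. The column then separates what remains, so the amino acids meet only the sodium that overlaps their peaks, plus background from the solvents and glassware. That makes me unsure how large the advantage of the untreated extract will be. Still, sodium starts in roughly a thousandfold excess over each of these amino acids, and none of those losses gives the desalted extract more of it.

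Could the amino acids themselves be left behind with the salt? That would concern me more for very polar or acidic ones. Phenylalanine, leucine and tryptophan are abundant and relatively hydrophobic, so I expect useful amounts to dissolve. Much of the tryptophan is bound to albumin, but acetonitrile denatures the protein and should release it, and both services share that step.

The best case for the cartridge is that a heavy salt band can suppress everything eluting with it, adducts included. For desalting to win, though, relief from suppression would have to outweigh both the reduced sodium supply and any losses on the sorbent. The final volume is the same, so there is no concentration gain to help it. I can't exclude that outcome for an individual peak, but I wouldn't stake your only aliquot on it. Nor do you need a cleaner extract to establish identity, since you have retention times from authentic standards, including the one that distinguishes leucine from isoleucine, and a blank to reveal background ions.

I'm fairly confident the standard service is the better use of your plasma, so please book it as planned, with the triplicate injections and extraction blank.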